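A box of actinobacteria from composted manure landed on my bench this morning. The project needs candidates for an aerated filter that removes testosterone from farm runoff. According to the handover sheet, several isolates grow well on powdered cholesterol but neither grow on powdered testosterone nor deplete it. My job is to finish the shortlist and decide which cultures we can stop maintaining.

I can't discard these yet. It is tempting to think that anything able to reach cholesterol can reach the more soluble testosterone, but a strain can need a carrier for testosterone alone. I'll rerun each isolate on 0.5 mM testosterone three ways: plain, with 1% methyl-β-cyclodextrin and with 0.1% tyloxapol, checking tolerance first. Trying just one carrier won't do, since they don't reliably substitute for each other. Each version gets steroid-free and uninoculated controls. Reproducible removal in any version keeps an isolate on my shortlist, with that condition noted.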